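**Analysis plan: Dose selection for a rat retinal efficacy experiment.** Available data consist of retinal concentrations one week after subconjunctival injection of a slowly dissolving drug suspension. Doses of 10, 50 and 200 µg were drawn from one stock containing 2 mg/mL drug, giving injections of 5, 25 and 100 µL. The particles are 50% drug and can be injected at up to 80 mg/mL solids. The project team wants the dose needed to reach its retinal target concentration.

The existing data will not be extrapolated to a dose, because volume rose together with drug mass. For slowly dissolving particles, a large injection can deliver several times less to the retina than a small one carrying the same dose. Extra scleral coverage may be outweighed by conjunctival vascular and lymphatic clearance or by reflux. A fitted curve could therefore suggest false saturation and overstate the dose required.

1. We will first minimize volume, using dose/(loading fraction × maximum solids concentration). The top dose requires 200/(0.5 × 80) = 5 µL. Repeated assays of needle output must confirm reliable delivery.

2. A bridging experiment will compare 200 µg in 5 and 100 µL, with saline as the sole difference. Depots will be placed posteriorly and backflow documented.

3. The planning range is a 3- to 20-fold gain at 5 µL. Group size will be 1 + 16(s/ln 3)², where s is the within-group standard deviation of existing natural-log concentrations. If s is 0.9, twelve rats per group provide about 80% power at two-sided 5% significance.

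4. The assay will cover active metabolites and the low levels anticipated at 100 µL. If the drug binds melanin, rats will be pigmented, and retina will be analyzed apart from choroid and pigment epithelium.

5. Satellite animals will provide early and late measurements of residual depot. Drug absent at the start will suggest leakage or incomplete dosing, whereas quicker depletion will suggest clearance.

6. If the advantage is confirmed, all three doses will be repeated at 5 µL. We will regress log concentration on log dose and select the lowest dose within that range predicted to meet the target. The efficacy protocol will specify both dose and volume.

No volume correction factor will be applied to the old data, since the evidence is too sparse to support one. Larger eyes, other routes or different release mechanisms will require fresh measurements.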